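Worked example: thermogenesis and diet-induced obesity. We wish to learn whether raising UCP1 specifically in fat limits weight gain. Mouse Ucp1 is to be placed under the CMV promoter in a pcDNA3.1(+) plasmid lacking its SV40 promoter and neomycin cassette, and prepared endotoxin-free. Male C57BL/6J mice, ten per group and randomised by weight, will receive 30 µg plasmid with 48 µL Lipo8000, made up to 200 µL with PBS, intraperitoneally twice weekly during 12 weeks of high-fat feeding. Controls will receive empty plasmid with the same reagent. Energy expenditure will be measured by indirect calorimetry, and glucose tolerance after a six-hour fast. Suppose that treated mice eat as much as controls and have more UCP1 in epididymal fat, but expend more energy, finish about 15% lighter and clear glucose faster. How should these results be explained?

With equal intake and higher expenditure, I can reasonably explain the lower weight by extra fuel burning, and the better glucose clearance could simply follow from leanness. Could inflammation from repeated lipid and DNA injections be responsible? Controls receive both, and intake is unchanged, so I doubt it explains the difference.

Where the fuel is burned is harder. CMV is active in many cell types, and nothing targets these complexes to adipocytes. Intraperitoneal delivery reaches epididymal fat, but also mesothelium, macrophages, spleen and liver. Expression elsewhere is therefore expected, and even the fat pad signal may partly come from non-adipocytes. Could it be large enough to matter? Liver accounts for very roughly a fifth of resting metabolism, whereas white fat has few mitochondria. Modest hepatic uncoupling could rival the contribution from fat and directly improve glucose handling.

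I would conclude that Ucp1 plasmid treatment limits weight gain, probably through increased uncoupling, but that the responsible tissue is unidentified. These results do not show a fat-specific effect. I would measure transgene RNA and UCP1 protein in liver, spleen, muscle and separated adipocytes, then repeat with an adiponectin promoter or adipocyte Cre-dependent construct, confirming restricted expression and comparing expenditure before weights diverge.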